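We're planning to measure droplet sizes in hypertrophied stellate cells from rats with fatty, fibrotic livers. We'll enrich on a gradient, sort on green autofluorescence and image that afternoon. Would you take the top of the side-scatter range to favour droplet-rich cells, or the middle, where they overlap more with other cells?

Taking the top lets a crude optical reading vouch for internal structure. Such readings can be high in spoiled cells too, so the strongest signals may mark the poorest material.

In the equivalent mouse preparation, the highest-scatter green cells mostly emerge opaque and without discrete droplets, possibly through damage. That is untested in rats, but if it carries over, your purest-looking sample would offer the fewest droplets to measure.

I'd start with the middle and cap side scatter. Separate the bands on a linear axis, using 561 nm scatter if available. Sort a little of each and score 100–200 cells per band under phase contrast and green fluorescence. If rats behave like mice, opaque cells should dominate the upper band, and your cap belongs where that begins. Provisionally, count on only half of the medium band being intact.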